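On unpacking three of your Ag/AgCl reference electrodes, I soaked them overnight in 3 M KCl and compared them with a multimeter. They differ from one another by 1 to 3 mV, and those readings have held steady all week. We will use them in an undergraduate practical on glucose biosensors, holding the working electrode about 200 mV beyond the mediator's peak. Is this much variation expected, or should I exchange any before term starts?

Yes, a steady difference of 1 to 3 mV is normal for healthy Ag/AgCl electrodes, so there is no need to exchange any. At 200 mV beyond the mediator's peak, the current is essentially independent of potential, and your students can use all three interchangeably.

Store them upright with their tips in 3 M KCl, and ask students to rinse them after use and never let the frits dry out. If a trace turns noisy in class, look for a bubble at the frit, which a gentle flick usually clears.

Label them, note this week's readings and repeat the comparison before each term. An electrode only needs attention if it differs from the others by more than about 10 mV or won't settle.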